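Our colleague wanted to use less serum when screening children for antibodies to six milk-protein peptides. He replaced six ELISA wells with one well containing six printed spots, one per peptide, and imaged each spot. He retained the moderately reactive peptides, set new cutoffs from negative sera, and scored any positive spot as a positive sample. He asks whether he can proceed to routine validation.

Keeping every useful peptide can fail when they are blended on one surface. Signal then typically drops below the best peptide's alone, despite excess antigen, probably because antibodies lose their two-armed grip. Moderate peptides suffer most, although small blends vary between labs and need checking against separate wells with their own cutoffs.

Here each peptide occupies its own spot and keeps identical neighbors, so that penalty should not arise. His design and scoring are sound. He should keep all six and proceed with the ordinary comparison against his ELISA.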